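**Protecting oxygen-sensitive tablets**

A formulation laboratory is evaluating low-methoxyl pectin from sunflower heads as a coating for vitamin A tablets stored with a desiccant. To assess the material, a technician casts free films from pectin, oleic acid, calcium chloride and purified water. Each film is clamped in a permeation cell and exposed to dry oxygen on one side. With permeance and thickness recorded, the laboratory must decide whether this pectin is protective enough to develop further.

Such readings arise as oxygen diffuses through a network formed during casting, so they reflect the casting conditions as well as the polymer. Calcium chloride drives unbuffered pectin toward pH 3.5, approximately its pKa, where only half the carboxyl groups carry the charge needed for calcium bridging. Judging the material from these films alone may therefore undersell it.

A fairer assessment uses an equimolar amount of a weakly basic calcium salt. For every 111 mg of anhydrous chloride, substitute 186 mg of anhydrous propionate or 176 mg of acetate monohydrate. Add it slowly, in solution, to well-stirred pectin at 75 °C. Mix for 30 minutes, cool, and record the pH before casting. These salts typically give pH 4.4–4.8 and a less permeable film, probably through additional crosslinks.

The effect has not appeared uniformly across laboratories and must be verified for each pectin. Prepare replicates with the old and new salts, test them at storage humidity, and compare the products of permeance and thickness. The desiccant remains necessary, since either film readily passes water vapor.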